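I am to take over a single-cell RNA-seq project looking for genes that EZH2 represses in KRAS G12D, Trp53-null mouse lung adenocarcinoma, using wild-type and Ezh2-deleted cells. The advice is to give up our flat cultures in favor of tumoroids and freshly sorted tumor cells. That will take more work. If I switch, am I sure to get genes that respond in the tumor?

Tumoroids alone won't guarantee that. They match tumors better, but the sorted cells are what show me a gene responds in the animal. Flat cultures mislead whichever instrument reads them: deletion induces Hox there, while tumoroids and tumors leave Hox silent. Foxp2 climbs in all three, so it is my positive control.

I'll sum counts by biological replicate and compare genotypes within each material. Then I'll pursue the genes exceeding 0.5 log fold change at an FDR under 0.05 in both tumoroids and sorted cells, budgeting for just a handful.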